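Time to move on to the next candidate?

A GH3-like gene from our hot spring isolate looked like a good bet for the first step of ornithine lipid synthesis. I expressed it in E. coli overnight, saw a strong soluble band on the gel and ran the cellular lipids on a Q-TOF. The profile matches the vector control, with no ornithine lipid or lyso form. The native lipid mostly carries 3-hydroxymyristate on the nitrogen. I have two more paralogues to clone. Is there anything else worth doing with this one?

Your result does not exclude it. Whole-cell screens usually work for acyl-ACP users such as OlsB and OlsF, but a functional GH3-like enzyme can be silent in E. coli, possibly for lack of free fatty acid. Retest it in lysate, and start the paralogues there.

Set up myristate, palmitate and 3-hydroxymyristate separately. Using only the hydroxy acid risks a second false negative, since it can give very little signal despite appearing in the native lipid. The evidence is qualitative and limited to one enzyme, so let these tubes settle your protein's preference.

Disperse each acid by drying 10 µL of 200 mM stock with 100 µL of 0.1% Triton X-100 and sonicating in Tris for 20 minutes. Each 200 µL reaction also needs 100 µL lysate at roughly 1.5 mg/mL, 50 mM Tris (pH 8), 5–10 mM ATP, 10 mM MgCl₂ and ornithine, with 1 mM as a first guess. Allow 30–60 minutes at 30°C, extract by Bligh–Dyer and pool replicates. Look for N-myristoyl ornithine at [M−H]⁻ 341.281. Believe it if it depends on your gene, ATP, magnesium and added acid.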